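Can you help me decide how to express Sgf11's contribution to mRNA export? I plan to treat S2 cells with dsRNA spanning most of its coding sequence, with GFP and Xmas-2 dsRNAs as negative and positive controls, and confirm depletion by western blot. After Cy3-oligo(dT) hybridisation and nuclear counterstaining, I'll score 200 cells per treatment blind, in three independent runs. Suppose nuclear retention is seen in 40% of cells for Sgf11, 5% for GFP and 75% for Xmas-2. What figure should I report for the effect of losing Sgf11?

Let's put the three numbers on the board: 5% for background, 40% for Sgf11 and 75% for Xmas-2. Before subtracting, we can ask how the 40% could mislead us with every control behaving. The western shows that Sgf11 fell, and GFP shows that dsRNA treatment itself does little, but neither would reveal a second gene silenced by this particular sequence.

Long dsRNA is diced into many small RNAs, so that is possible. To explain our result, though, one would have to match an export gene well and deplete it enough to affect about a third of the cells. Each small RNA is only a minor part of the pool, and the troublesome cases usually involve repeats or extended perfect matches, which we can look for in the sequence. Sgf11 also partners ENY2, which belongs to the Xmas-2 export complex, so an on-target effect is biologically reasonable. We have no particular reason to discount the result, although a non-overlapping dsRNA or a resistant rescue construct would strengthen the attribution.

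Next we ask what we have counted. We scored cells that show visible retention, which does not tell us what fraction of mRNA failed to leave. Residual protein may also make knockdown milder than complete loss, and Xmas-2 is another knockdown, so its 75% is not an absolute ceiling. These points govern our wording and leave the arithmetic alone.

So we report that Sgf11 depletion raised the proportion of cells with nuclear poly(A) RNA retention by 35 percentage points, from 5% to 40%, with an interval from the three runs and the degree of depletion alongside. For context, we can add that this is half the Xmas-2 effect above background, since 35 divided by 70 is 0.5. We should not turn that into a claim that Sgf11 accounts for half of mRNA export.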